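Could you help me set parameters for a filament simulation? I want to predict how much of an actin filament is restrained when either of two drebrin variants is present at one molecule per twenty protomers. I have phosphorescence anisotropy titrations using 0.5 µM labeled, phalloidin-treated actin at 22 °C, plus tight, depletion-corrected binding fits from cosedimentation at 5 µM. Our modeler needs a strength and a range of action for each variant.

Ordinarily one would convert your additions into occupancies with those fits, but that assumes apparent constants hold across a tenfold drop in actin. They may hold for only one variant, or neither. An occupancy inflated twofold would give your modeler about half the true range, and every simulation would inherit it. Your depletion correction was right, but it only prevents underprediction at low actin. Tight replicates cannot expose a shared bias either.

Spend your effort at the centrifuge first. Sediment each variant with 0.5 µM of the labeled, phalloidin-treated actin, in the optical buffer at 22 °C. Use 400 µl to get the actin content of 40 µl at 5 µM. Go from your lowest drebrin addition to your highest, and let these samples alone define v, drebrin bound per protomer.

Lay your earlier predictions over the results. The basis for expecting a mismatch is narrow and no mechanism is established, so you cannot substitute a fixed adjustment. Agreement clears only the variant and range tested.

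Next, translate each decay's initial and limiting anisotropies into θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Fit those angles to θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 is the drebrin-free value. Build spreading into the simulation only if this clearly outperforms a line.

Before sending numbers, check that bundling isn't contributing. Measure turbidity and FRET between two separately labeled filament populations, with a 20 mM MgCl2 sample as your positive control. FRET alone could miss loosely packed bundles.

Finally, supply θ0 − θsat as the strength and n as the range. Keep them separate, because different pairs can give the same product and hence the same initial slope. At your intended loading, the restrained fraction is about 1 − 0.95^n. Since n is approximate, run the simulation across its uncertainty interval.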